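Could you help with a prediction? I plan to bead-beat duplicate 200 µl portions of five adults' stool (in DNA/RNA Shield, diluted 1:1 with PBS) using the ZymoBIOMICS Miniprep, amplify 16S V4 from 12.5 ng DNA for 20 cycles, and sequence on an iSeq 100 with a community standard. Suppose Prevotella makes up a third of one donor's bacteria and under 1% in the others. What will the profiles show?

Your reads will reflect the share of amplifiable 16S copies entering PCR, whatever their source, so DNA from kit reagents could appear alongside the stool's. However, 12.5 ng represents roughly a few million bacterial genomes, whereas reagent background is typically more like tens to thousands of copies per reaction. It would take tens of thousands of genomes to reach even 1%. Shared reagents would also contribute to all five donors, so they have no plausible way to create or conceal a large Prevotella population in both portions from one person. If Prevotella were absent, you would see zero or trace reads.

The other consideration is that read share differs from cell share, because taxa vary in lysis efficiency and 16S copy number. Prevotella lyses readily and is well covered by standard V4 primers, while bead-beating recovers the tougher Gram-positive organisms that make up much of the denominator. The remaining bias might shift its representation by roughly up to twofold, far short of erasing a contrast of more than thirtyfold. Your community standard should reveal any gross lysis failure.

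Expect one donor to stand out clearly, with Prevotella as a leading or dominant genus at around a third of reads, roughly 20–50%. The other four should show about 1% or less, possibly none, with their own mixtures of ordinary gut taxa such as Bacteroides, Faecalibacterium and Lachnospiraceae. Duplicates should cluster closely by donor, and the iSeq's short V4 reads are adequate for this genus-level distinction.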